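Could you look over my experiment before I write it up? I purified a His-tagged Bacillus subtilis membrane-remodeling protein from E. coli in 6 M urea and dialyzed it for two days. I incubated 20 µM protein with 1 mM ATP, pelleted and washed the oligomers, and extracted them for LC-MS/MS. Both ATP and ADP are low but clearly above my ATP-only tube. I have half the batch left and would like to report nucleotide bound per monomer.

All the protein you extracted had been given ATP, so you cannot tell what it already held. E. coli nucleotides can outlast urea and dialysis, and even traces could explain a low signal. Extract some leftover protein directly. Then repeat the experiment, adding protein-only and buffer-only tubes. For each nucleotide, calculate (protein with ATP − ATP alone) and (protein alone − buffer), each per mole of its own recovered monomer. Report both values and their difference, claiming new binding only if that difference exceeds replicate uncertainty. No general correction is established, so check each batch.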